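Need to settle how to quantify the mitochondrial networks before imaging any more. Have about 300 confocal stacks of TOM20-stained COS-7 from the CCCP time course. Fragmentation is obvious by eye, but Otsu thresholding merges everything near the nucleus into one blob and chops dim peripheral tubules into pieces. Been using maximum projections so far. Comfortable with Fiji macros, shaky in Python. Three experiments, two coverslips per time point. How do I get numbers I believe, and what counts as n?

Use local thresholding on the stacks with the Fiji plugin Mitochondria Analyzer, and count the independent experiments as n, so n = 3. Otsu cannot fit bright and dim regions with one cutoff, and maximum projections create false connections.

1. Check a few stacks first. For 3D analysis, you want roughly 70 to 100 nm pixels, 200 to 300 nm z steps and no saturation. If your z sampling is coarser, analyse the flat periphery in 2D, which works well in COS-7.
2. Outline individual cells with the filenames blinded, excluding mitotic and partly imaged cells. About 15 per coverslip is plenty.
3. Subtract background with a rolling ball of about 1 to 2 µm, denoise lightly and apply the adaptive threshold. Start with a block size near 1.25 µm and tune it and the offset on about ten cells spanning all experiments and time points.
4. Check mask overlays on different cells, then freeze the settings and batch them by macro. If the perinuclear mass still merges, it is probably unresolvable. Exclude it by a fixed rule and report the fraction of signal excluded, since CCCP can increase clustering.
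5. Choose one primary measure, such as mean skeleton length per mitochondrion, supported by branching and sphericity. CCCP also produces swollen and ring-like forms, so object counts alone can mislead.
6. Have a colleague blindly score about 50 cells as tubular, intermediate or fragmented. Your measure should track those scores. If it does not, try ilastik pixel classification, which needs no Python, or use blinded scoring throughout.

Average cells within each coverslip, then average the two coverslips to get one value per time point per experiment. Plot those over the individual cells, coloured by experiment. Use ANOVA with experiment as a block, followed by Dunnett's comparisons against the control. If you image more, a fourth experiment will help more than extra cells.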